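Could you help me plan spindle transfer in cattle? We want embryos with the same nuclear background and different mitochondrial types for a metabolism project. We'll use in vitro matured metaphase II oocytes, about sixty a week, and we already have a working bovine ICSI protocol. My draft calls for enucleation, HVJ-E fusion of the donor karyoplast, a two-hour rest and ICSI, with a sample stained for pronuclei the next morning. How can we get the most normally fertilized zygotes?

Test whether sperm should go in before the spindle exchange, and do so before fixing your protocol. Mouse oocytes that rest after HVJ-E fusion can enter anaphase without sperm, and that schedule can cost some 20 percentage points of normal fertilization. Labs disagree on the effect and it isn't established in cattle, so let your own oocytes decide.

For several weeks, divide each maturation batch among your draft schedule, injection first and ICSI alone. Keep the bull and ICSI protocol the same. For injection first, start from these mouse settings, fitting pipette sizes to your oocytes.

1. Inject the recipient before enucleating it.
2. Without pausing, place it in 2.5 µM cytochalasin B for 5–10 minutes.
3. Breach the zona by laser and aspirate the spindle, using a pipette of 15 µm inner diameter.
4. Collect the donor spindle in the same manner. Since mitochondrial carryover matters to your project, try a 12 µm pipette and pare cytoplasm from the karyoplast without rupturing it. Do this in 10% polyvinylpyrrolidone, serum substitute and 2.5 µM cytochalasin B, mixed 5:3:2.
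5. Immediately give half the karyoplast 40–60 seconds in HVJ-E, place it beneath the recipient's zona, and press the membranes together for 3–5 minutes.
6. Rinse fused oocytes thoroughly and culture them, substituting your bovine media for the mHTF and KSOM used with mice.

Tally survival on its own. Normal fertilization is the number with two pronuclei and a second polar body divided by the number examined that survived reconstruction and injection. For controls, use those that survived injection.

Should both orders fall below the controls, review oocyte age, handling and cytochalasin washout. Should both match them, keep your draft. If your draft alone falls short week after week, make injection with immediate exchange your protocol.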